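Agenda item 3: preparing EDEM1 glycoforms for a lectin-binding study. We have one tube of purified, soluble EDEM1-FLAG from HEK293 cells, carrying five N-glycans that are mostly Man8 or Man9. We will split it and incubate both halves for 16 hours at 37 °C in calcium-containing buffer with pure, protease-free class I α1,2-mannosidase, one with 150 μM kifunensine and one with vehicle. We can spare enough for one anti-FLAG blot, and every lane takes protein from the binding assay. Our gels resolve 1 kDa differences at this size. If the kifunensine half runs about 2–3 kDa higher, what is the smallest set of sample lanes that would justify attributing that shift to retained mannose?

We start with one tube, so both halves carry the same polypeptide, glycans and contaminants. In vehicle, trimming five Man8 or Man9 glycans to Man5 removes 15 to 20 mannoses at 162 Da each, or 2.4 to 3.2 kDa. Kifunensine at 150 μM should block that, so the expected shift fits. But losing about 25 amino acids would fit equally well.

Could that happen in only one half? Suppose some of our EDEM1 had already lost a stretch of peptide in the cells. That form would be divided equally between the halves and would show in both lanes, so it couldn't open a gap between them. The loss would have to occur after the split, and depend on whether kifunensine was present. But by then there are no cells to process the protein. We have purified EDEM1, buffer and a protease-free enzyme, and the sole variable is a mannosidase inhibitor. Nothing in that mixture gives us reason to expect clean shortening in just one tube, whereas it is built to remove mannose in just one.

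Could the drug act on EDEM1 itself, which belongs to the same enzyme family? It may bind, but boiling in SDS releases it, and any self-trimming it prevented would still count as retained mannose. The added enzyme won't confuse the picture either, since anti-FLAG doesn't detect it.

We'll run two sample lanes, the kifunensine and vehicle halves side by side, and attribute a 2–3 kDa gap to retained mannose. The remaining protein goes to the binding assay.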